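A crawling worm's total bending can hold steady when a neuron becomes active, and a hasty reader would conclude that nothing has changed. Yet bending combines undulation with turning, and one can strengthen as the other fades. Any sum can conceal a change when its ingredients move in opposite directions.

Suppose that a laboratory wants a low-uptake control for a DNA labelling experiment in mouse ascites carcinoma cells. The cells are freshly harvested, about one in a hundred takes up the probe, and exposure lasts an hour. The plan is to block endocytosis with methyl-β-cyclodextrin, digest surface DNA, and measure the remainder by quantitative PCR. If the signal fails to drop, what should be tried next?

This reading also adds together two things that a treatment can push opposite ways. Like turning, true uptake may be fading. Like undulation, entry into the other ninety-nine cells may be growing. Indeed, this drug can raise the signal five- to twentyfold in these cells despite surface digestion, probably by damaging membranes. A higher dose could leave the intended control fuller still.

The next move is to look at the ingredients. Try a range of doses of nystatin and cytochalasin D, which lower the signal here, although nystatin can raise it in other cell types. Count cells containing fluorescent DNA, and include a dye that enters only damaged cells, which should expose leakage. Choose a dose that lowers internalized DNA while newly leaky cells, weighted by how much they hold, stay far below that original one in a hundred.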